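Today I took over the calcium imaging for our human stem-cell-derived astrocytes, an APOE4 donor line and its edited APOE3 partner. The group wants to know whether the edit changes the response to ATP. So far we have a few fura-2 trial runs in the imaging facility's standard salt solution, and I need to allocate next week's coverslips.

I need two baths. In immortalized astrocytes, a few minutes without serum pushes APOE3 peaks up to APOE4 height, so saline alone could make our edit look inert. That knowledge comes from one cell pair and may not transfer.

I will record both genotypes with and without 10% fetal bovine serum, matching each ATP solution to its bath. After equilibration in serum, withdrawal gets five minutes, and extra coverslips get five minutes back to check reversal. I will test the genotype-by-bath interaction, and account for donor sex, before choosing our routine condition.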